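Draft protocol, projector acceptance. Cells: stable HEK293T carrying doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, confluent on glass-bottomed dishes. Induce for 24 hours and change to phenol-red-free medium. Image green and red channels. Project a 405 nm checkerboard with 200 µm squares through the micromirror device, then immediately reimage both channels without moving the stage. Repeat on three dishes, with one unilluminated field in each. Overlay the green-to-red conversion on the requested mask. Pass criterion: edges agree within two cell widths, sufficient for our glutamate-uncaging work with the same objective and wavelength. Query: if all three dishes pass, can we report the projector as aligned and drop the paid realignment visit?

My first thought is whether anything could mark cells outside the illuminated squares. Released Cre or its downstream effects might complicate a recombination readout taken much later, but you are imaging the chromophore conversion itself. That happens where the violet light lands, and the fusion is far too large to pass through gap junctions. Diffusion within a cell straddling an edge should blur the boundary by about one cell width, inside your tolerance.

Could illuminated cells fail to show it? PhoCl's red state is transient because the cleaved protein dissociates, but immediate imaging should catch it, and loss of green gives a second view of the same boundary. Confluence leaves few gaps, and the initial images account for uneven expression. A weak signal would make the test unreadable rather than produce a convincing pass.

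Bleaching or light-induced autofluorescence could resemble conversion, but if the projector caused them, they would still mark where its light went. Changes caused by imaging would appear in the unilluminated fields and wouldn't form a checkerboard. Keeping the stage still removes repositioning error. A checkerboard can match itself after a flip or a whole-period shift, but that would be a gross mapping error, quite unlike ordinary drift, and a 400 µm displacement should be obvious at the pattern's outer border.

Finally, the result should transfer to uncaging because the objective and wavelength are the same, and you have already established that two cell widths is adequate. So yes, if all three dishes pass, I would be confident reporting the projector as aligned to that tolerance and dropping the paid visit.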